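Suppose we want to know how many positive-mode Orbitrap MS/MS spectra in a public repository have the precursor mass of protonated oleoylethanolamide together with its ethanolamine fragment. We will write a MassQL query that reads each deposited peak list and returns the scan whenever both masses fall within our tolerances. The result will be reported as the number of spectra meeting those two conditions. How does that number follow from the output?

A count is valid when its members meet the criterion claimed for them. That breaks down when FASST hits for positive-mode Orbitrap acyl amide spectra are counted as matches above cosine 0.7, because most fail that cutoff on raw spectra.

Here, a scan is returned exactly when it satisfies two mass conditions, and no cosine is claimed. It follows that the required number equals the number of distinct scans returned, leaving nothing to rescore. Count those scans directly, state the tolerances, and report them as spectra meeting the two conditions.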